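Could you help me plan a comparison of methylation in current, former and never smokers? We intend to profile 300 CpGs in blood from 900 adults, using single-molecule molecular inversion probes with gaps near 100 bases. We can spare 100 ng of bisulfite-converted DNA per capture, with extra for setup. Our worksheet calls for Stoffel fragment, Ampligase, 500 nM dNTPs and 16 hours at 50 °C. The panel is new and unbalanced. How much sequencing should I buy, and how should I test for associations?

Your budget depends on how many reads carry target sequence, so establish that first. With this chemistry, the insert-containing share can be smaller at 500 nM dNTPs than at 5–50 nM. Findings vary by laboratory, so measure it with your panel.

1. Capture spare DNA in duplicate at 5, 50 and 500 nM, keeping your input and long fill. Treat 50 nM as the provisional choice.
2. Sequence the libraries, because concentration readings include empty circles. Score fewer than five bases between the arms as empty.
3. Compare insert fraction, unique on-target molecules and coverage at matched depth. Adopt a lower level if it wins, and keep 500 nM if it performs equally well.
4. Estimate reads per person as targets × desired mean depth ÷ on-target fraction, then allow for duplicates and uneven coverage. Even under good conditions, about half of an unbalanced panel may miss 20 reads per target, so rebalance essential probes now.
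5. Randomize smoking groups across plates and collapse reads by molecular tag. Regress methylation at adequately covered CpGs on smoking status, age, sex, cell composition and batch, controlling the false discovery rate.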